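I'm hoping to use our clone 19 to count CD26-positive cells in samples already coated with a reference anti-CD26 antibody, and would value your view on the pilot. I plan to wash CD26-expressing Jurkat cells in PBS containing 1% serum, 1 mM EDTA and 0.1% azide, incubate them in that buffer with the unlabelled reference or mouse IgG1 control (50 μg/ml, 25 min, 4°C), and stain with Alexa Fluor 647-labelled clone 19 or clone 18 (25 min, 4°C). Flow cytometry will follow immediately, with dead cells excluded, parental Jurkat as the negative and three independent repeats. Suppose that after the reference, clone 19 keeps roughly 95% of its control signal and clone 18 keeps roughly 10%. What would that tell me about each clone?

A fall in staining after an unlabelled antibody can mean either that the second antibody's site is obstructed or that the antigen has left the surface. Antibody-induced internalisation of CD26 is therefore worth considering. To explain the clone 18 result, it would have to remove about 90% of surface CD26 in under an hour. Endocytosis is almost arrested at 4°C, and azide further discourages energy-dependent redistribution. More decisively, loss of CD26 would reduce both signals, whereas clone 19 retains 95%. The antigen is evidently still there.

The opposite concern is that clone 19 might appear unaffected because the reference occupied too few sites or dissociated during staining. That would require most CD26 to be uncoated. However, 50 μg/ml is roughly 330 nM IgG, well above the affinity range of a typical useful antibody, and the 90% block of clone 18 shows that occupancy stays high under the same conditions. Nonspecific binding could not account for the retained clone 19 signal provided parental Jurkat cells stain weakly or not at all.

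The results would show that clone 19 binds CD26 essentially unhindered by the reference, indicating a distinct, non-competing epitope. Clone 18 competes strongly with the reference, so its epitope probably overlaps or lies close enough for steric obstruction, although a conformational effect is possible and identical epitopes are not established. Clone 19 is therefore suitable for counting CD26-positive cells coated with this reference, since a 5% loss of intensity should scarcely move a well-resolved population across the gate. Clone 18 would undercount those cells, but could serve as an indicator of unoccupied CD26.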